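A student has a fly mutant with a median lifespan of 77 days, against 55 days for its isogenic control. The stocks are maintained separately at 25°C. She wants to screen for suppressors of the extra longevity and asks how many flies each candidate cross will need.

**What must precede the power calculation?** She must exclude symptomless infection. Nora virus is common, and limited evidence suggests that infected controls can fake gains of 30–60%, leaving nothing to suppress.

**Isn't her control normal?** A median of 45–60 days can hide illness, since healthy flies can reach 70–90.

**How does she get a usable effect size?** She tests every stock by RT-qPCR. If any is positive, she bleaches all lines' embryos (3%, three minutes), rinses twice, and recolonizes without untested feces. After two generations she retests and remeasures, checking each aged cohort for reinfection.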